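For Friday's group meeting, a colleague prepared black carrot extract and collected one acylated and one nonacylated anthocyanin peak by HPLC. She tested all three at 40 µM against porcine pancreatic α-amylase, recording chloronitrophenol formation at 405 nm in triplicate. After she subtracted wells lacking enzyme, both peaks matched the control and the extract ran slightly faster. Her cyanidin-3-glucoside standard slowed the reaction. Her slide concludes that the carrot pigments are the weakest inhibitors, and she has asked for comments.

The extract outruns the uninhibited control, which is a warning about the readout. Black carrot preparations can boost apparent product formation enough to wipe out a real inhibition of around 10–25%. HPLC purification does not reliably remove the effect, so both peaks are also in doubt. One unproven explanation is that accompanying compounds enhance chloronitrophenol's absorbance. Her blanks contain no product and could not reveal that.

Before ranking anything, she should measure the rates by single-injection isothermal titration calorimetry. She should bring about 1 mM substrate to 37 °C in the cell, with and without 100 µM of each sample, and inject enzyme once to about 5 nM. Recording must continue until the baseline-corrected power, P(t), returns to baseline, so she should choose an enzyme amount that lets the slowest run finish.

Integrating power gives the heat so far, Q(t), and the overall heat, Qtot. With initial substrate S0, she can plot v = S0 × P(t)/Qtot against S = S0 × (1 − Q(t)/Qtot). Inhibition appears as a weaker initial signal that lasts longer, with about the same overall heat as the control.

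She should then repeat at 40 µM so that dose cannot explain a disagreement. If only the calorimeter shows inhibition there, its ranking belongs on the slide, without claims about constants or mechanism.

While waiting for instrument time, she can equilibrate the pigments at assay pH for an hour and compare pH-matched product standard curves with and without each one. Where slopes differ, she should convert each rate with its own slope, though this is not an established remedy.

Her conclusion could still survive, because labs disagree on whether black carrot extract beats cyanidin-3-glucoside even by calorimetry. She should verify her anthocyanin concentrations and include that standard at equal doses, using identical enzyme, substrate, and pH.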